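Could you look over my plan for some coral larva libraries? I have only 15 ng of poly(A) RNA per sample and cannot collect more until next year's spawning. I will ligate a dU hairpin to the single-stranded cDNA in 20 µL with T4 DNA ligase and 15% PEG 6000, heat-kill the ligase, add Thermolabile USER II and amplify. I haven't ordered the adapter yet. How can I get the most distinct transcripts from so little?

The change that matters most is to clean up the ligation before adding USER II. Keeping everything in one tube feels economical, but you would open only about a tenth of your ligated cDNA. A column usually loses about a tenth, after which the large majority can be opened.

Order the adapter with dU in the paired stem, as it cleaves better there than in the loop.

After heating and cooling, top up to 50 µL with water, purify with RNA Clean & Concentrator, and recover in 16 µL water. Digest at 37°C for 15 minutes with 2 µL 10× CutSmart and 2 µL USER II (1 U/µL). Use another column to clear the cut adapter, then titrate your PCR cycles.

Rehearse with a cDNA mimic of known length, including the heat step, since free adapter cuts well in ligation buffer and would falsely reassure you. Compare equal loads of the intact ligated product on a denaturing gel: cleaved fraction = 1 − (treated intensity / untreated intensity).

Recovery at trace amounts is less certain, so check it with a dilute, product-sized oligonucleotide. Your input should give usable libraries, though with less complexity than a larger sample would.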